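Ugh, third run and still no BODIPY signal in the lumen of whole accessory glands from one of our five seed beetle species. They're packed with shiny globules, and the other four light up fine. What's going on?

My best bet is that this species' gland wall keeps the dye out. That can happen even when relatives stain well, and every repeat meets the same barrier, so score it as unknown for now. The next possibility is that those globules aren't neutral lipid. Assuming this is BODIPY 493/503, it needs an oily environment to accumulate in, and dense protein secretions, common in accessory glands, can look just as shiny. Lipid extraction is unlikely, since the globules are still there.

To tell them apart, tear a fresh gland open in BODIPY at 1 to 2 µg/mL in PBS, without detergent, and look near the tear after 15 to 30 minutes, checking by bright-field or DIC that the globules remain. Include fat body from the same beetle and a torn gland from a species that works.

If the spilled globules light up, it's access, so nick the glands and stain for longer, or use cryosections. If they stay dark while the controls glow, stop repeating the stain. Try Fast Green or Coomassie on a fixed smear for protein, and PAS for carbohydrate-rich material. Before scoring absence, get a second opinion on opened glands from Nile red, which also picks up more polar lipids. Keep alcohols away from anything destined for a lipid stain.

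Use mature virgin males of matched age, since the contents can change with maturation and mating. If the exposed globules are protein positive and negative with both lipid dyes, you probably have a real species difference, worth reporting as no detectable neutral lipid structures.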